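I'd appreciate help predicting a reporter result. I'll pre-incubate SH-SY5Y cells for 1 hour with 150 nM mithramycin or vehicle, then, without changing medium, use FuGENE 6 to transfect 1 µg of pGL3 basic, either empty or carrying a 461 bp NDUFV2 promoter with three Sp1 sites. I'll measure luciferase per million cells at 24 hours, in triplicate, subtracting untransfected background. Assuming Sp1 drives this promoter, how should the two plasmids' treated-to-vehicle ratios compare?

Let's write each ratio as a product of two things: whatever mithramycin does to any transfected reporter, and whatever it does to that plasmid's particular promoter. The drug binds GC-rich DNA in the minor groove and hinders Sp1 binding. Because we leave it in the medium, it can reach the incoming plasmid throughout the experiment, and 150 nM is a reasonable concentration for inhibiting Sp1-dependent transcription.

Could the general effect swamp the specific one? A day in mithramycin may slow growth and reduce transfection or expression. Counting cells corrects for cell loss, but not for lower output per cell. However, a shared effect multiplies both ratios. If, for illustration, general output falls to 0.8 and promoter activity to 0.3, we get 0.8 for the empty vector and 0.24 for NDUFV2. To erase that gap, the drug would have to suppress expression so severely that both readings approached background. At this dose and duration, a partial general effect is more likely.

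We should also ask how good a comparator the empty vector is. Its weak signal comes from cryptic initiation, which could itself be somewhat drug-sensitive, and background subtraction makes its ratio noisy. Still, it would have to be as sensitive as a promoter driven through three Sp1 sites to make the ratios equal, and we have little reason to expect that. We just need its signal to sit clearly above untransfected cells for the ratio to be usable.

We should therefore expect the NDUFV2 plasmid's treated-to-vehicle ratio to be well below one and clearly lower than the empty vector's, which should be near one or modestly reduced. As a rough guess, that means 0.2–0.5 against 0.7–1. Dividing the first ratio by the second estimates promoter-selective inhibition. Mutating the three sites would then tie that inhibition to them specifically.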